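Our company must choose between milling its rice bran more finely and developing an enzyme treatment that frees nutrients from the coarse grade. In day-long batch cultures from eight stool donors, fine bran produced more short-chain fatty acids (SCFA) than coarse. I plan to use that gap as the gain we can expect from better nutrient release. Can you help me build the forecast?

Part of that gap may require small particles, which enzymes might not provide. Inedible particles can increase SCFA modestly, and smaller ones do more, even after a day in 5% glucose.

Before forecasting, culture the same donors' communities with washed inert beads of both sizes, at several masses spanning 0 to 500 mg per 2 mL. Include equal, ample glucose throughout, because unfed cultures would hide the response. Published experience is mixed, so verify it locally. If beads reproduce some of the gap at comparable surface area, lower your forecast, treating the adjustment as rough.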